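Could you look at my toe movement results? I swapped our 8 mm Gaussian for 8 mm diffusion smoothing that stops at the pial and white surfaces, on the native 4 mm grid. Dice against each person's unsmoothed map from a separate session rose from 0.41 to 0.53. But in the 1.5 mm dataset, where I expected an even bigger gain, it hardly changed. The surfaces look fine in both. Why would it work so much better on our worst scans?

My best bet is that the diffusion method is doing much less averaging on your 4 mm grid. Those voxels are thicker than the cortex, so cutting connections at the pial and white surfaces can leave them with few neighbors or none, even with perfect surfaces. Even a true 8 mm spread along a one-voxel sheet averages only about a third as many voxels as your Gaussian. The output then stays closer to unsmoothed data, and your unsmoothed reference rewards that. At 1.5 mm, the ribbon stays connected and you get something nearer the full blur.

The quickest check is to score the 4 mm data with no smoothing and with 2, 4 and 6 mm Gaussians. If one of those also reaches about 0.53, less smoothing is enough to explain the gain. If no smoothing scores best, diffusion just degraded agreement less.

To confirm it, repeatedly smooth unit-variance white noise on both grids. The effective number of voxels averaged, N, is 1/output variance. Compare with a Gaussian matched on median gray matter N, since matching even measured widths leaves the averaging unequal. Real noise is spatially correlated, so check residual variance too. Also count the gray matter voxels with no connected neighbors. If the coarse grid is fragmented, resample to 1.5 or 2 mm before smoothing, or project to the surface and smooth there. Neither recovers lost resolution, but both restore paths along the cortex. Interpolation also smooths, so include it when measuring N.

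The next possibility is that the 1.5 mm reference is too noisy to show an improvement. Small unsmoothed voxels give sparse, speckled maps that no smooth map overlaps well. Low Dice between the two unsmoothed sessions would point to this, and pooling more runs for the reference would help.

Also check that map size isn't driving the score. A Gaussian spreads activation into white matter and CSF, which lowers Dice at a fixed threshold. Score both methods within the same gray matter mask, using the same number of top voxels, and correlate the unthresholded maps too.

If diffusion still wins at matched N and map size, I'd believe the benefit, since it could be preventing leakage across the midline near the toe area. Otherwise, a Gaussian of about 4 mm is a simpler choice for these scans.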